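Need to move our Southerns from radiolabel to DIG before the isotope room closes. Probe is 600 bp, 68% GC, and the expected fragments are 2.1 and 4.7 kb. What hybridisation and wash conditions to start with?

Start with DIG Easy Hyb at 50 °C overnight and stringent washes in 0.1× SSC, 0.1% SDS at 68 °C. For a fully matched 600 bp probe at 68% GC, Roche's formula gives a hybridisation window of about 52 to 57 °C, so 50 °C is a slightly forgiving first try.

- Label by PCR with DIG-dUTP, adding 5% DMSO if needed. The labelled product should run more slowly than an unlabelled control. If yield is poor, halve the DIG-dUTP.
- Load 1 to 3 µg of digested DNA, assuming a bacterial genome, with a DIG-labelled ladder. Both fragments transfer well without depurination. Denature, neutralise, transfer to positively charged nylon and UV crosslink.
- Prehybridise for 30 to 60 minutes. Boil the probe for five minutes, chill it and add it to warm buffer at about 25 ng/ml. Don't denature it with alkali, which removes alkali-labile DIG.
- Wash twice for five minutes in 2× SSC, 0.1% SDS at room temperature, then twice for 15 minutes in the preheated stringent wash.
- Block for 30 minutes, incubate for 30 minutes in anti-DIG alkaline phosphatase at 1:10,000 to 1:20,000, and wash twice for 15 minutes in maleic acid buffer with 0.3% Tween 20. Equilibrate at pH 9.5, add CDP-Star and begin with exposures of 1 to 15 minutes.

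If you see extra bands, check that digestion was complete, then hybridise at 54 to 55 °C. For weak bands with a strong ladder, check probe labelling and relax the wash to 0.5× SSC at 65 °C. A weak ladder too points to transfer or detection. General haze usually means too much probe or a membrane that dried, while speckles call for spinning the antibody for five minutes before use.

While the isotope room is still open, run duplicate blots of a known sample both ways. Keep the used DIG hybridisation mix at −20 °C, as it can be reused several times after 10 minutes at 68 °C.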